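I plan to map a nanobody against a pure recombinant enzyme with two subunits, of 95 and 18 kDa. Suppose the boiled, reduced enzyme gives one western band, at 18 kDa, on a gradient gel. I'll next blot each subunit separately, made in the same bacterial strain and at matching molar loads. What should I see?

Expect the small subunit to react. Taking a complex apart can destroy binding when one member shapes or completes the site on another, and even a denaturing blot can conceal this. A nanobody may show one histone band yet bind only H2A–H2B, probably because these similarly sized partners overlap and reassociate on the membrane. There, you would need mixed lanes, followed by overlay and ELISA.

Such a reunion requires both chains in the same place. Yours run far apart, so the 18 kDa band already represents the small subunit without the large one.

Go ahead with one subunit per lane, the whole enzyme as a positive control, and unchanged transfer conditions. Check transfer with Ponceau, and assign the epitope to the small subunit when its lane reacts.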